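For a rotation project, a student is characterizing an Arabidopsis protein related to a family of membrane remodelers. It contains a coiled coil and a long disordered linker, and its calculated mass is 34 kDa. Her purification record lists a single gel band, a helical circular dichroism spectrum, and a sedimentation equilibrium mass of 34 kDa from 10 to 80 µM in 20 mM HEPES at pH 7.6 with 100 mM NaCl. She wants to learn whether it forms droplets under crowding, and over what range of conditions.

**1. Does the stock need any treatment before she adds crowder?**

It does not. Pretreatment matters when a protein purifies as stable rings, barrels or filaments. Such assemblies can tie up flexible regions and aggregate under crowding, hiding the ability of their subunits to condense. The remedy then is enough urea to release the subunits without unfolding their cores, checked against an assembly-defective mutant. Here the mass in solution matches a single chain across the working range, so the subunits are already free. Urea would weaken the interactions she hopes to detect, and there is no assembly for a mutation to disrupt.

**2. How should she carry out the first test?**

She should use the protein as purified. First she prepares 64 µM protein and, separately, 20% (w/v) PEG 8000, both in her HEPES and salt buffer. Mixing equal volumes at room temperature gives 32 µM protein, 10% PEG and 100 mM NaCl. Alongside it, she sets up protein without PEG and PEG without protein. She reads turbidity at 350 nm at five minutes, then images by differential interference contrast at fifteen. Aggregates and droplets both scatter light, so she classifies each sample from the images. Irregular clumps would mean that the free protein aggregates under those conditions.

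**3. What should follow if she sees spheres?**

She should map protein concentration against salt at fixed PEG, for instance from 2 to 40 µM and from 10 to 500 mM NaCl, adjusting those ranges as needed. Next she tests fluidity by watching for fusion or surface wetting, or by measuring recovery after photobleaching, because a round body can also be a gel. Positive results would establish that the protein can condense in vitro. Whether it does so in the plant requires separate evidence from cells.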